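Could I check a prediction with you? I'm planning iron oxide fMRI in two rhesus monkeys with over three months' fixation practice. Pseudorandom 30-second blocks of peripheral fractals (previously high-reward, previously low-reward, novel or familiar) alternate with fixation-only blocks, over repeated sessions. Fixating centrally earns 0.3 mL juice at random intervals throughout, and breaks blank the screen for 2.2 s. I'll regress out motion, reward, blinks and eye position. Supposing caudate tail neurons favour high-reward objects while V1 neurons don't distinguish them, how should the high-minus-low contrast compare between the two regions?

My first concern would be that valuable fractals pull the gaze, causing more breaks, blank screens and missed juice in high-reward blocks. That could create a contrast even in V1. It would take a sizeable imbalance, though: one extra break per block removes about 7% of the stimulation. With months of fixation practice and nothing to gain by looking, your monkeys should differ by much less, and your eye and reward regressors will absorb part of the remainder. Your break counts will show this directly.

The caudate tail is also thin and borders the ventricle, so partial-volume averaging will dilute its response. That should shrink the contrast without reversing it, and iron oxide with repeated sessions helps recover sensitivity.

I would therefore expect a greater response to high- than low-reward objects in the caudate tail, and a contrast near zero in V1, whose strong visual response subtracts out. Increased blood volume darkens iron oxide images, so the caudate effect will be negative in raw signal and positive after the usual sign inversion. Test the region-by-value interaction directly to establish the difference.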